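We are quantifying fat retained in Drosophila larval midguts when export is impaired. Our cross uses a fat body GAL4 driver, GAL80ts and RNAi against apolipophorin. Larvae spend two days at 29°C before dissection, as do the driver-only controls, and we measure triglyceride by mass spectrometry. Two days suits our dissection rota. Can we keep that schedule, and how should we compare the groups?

Yes, keep it. Long induction causes trouble when export is blocked with dominant-negative dynamin in enterocytes, where droplets accumulate within hours and fade by the next day, perhaps as uptake fails too. You are depleting lipophorin, which gives sustained retention, and the existing protein needs time to decline. Dissect stage-matched groups after two days, confirm the knockdown and stain a few siblings with Nile red. Scale your internal standard using spare guts, normalise triglyceride to polar lipid, and read an increase over controls as retention in the usual way.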